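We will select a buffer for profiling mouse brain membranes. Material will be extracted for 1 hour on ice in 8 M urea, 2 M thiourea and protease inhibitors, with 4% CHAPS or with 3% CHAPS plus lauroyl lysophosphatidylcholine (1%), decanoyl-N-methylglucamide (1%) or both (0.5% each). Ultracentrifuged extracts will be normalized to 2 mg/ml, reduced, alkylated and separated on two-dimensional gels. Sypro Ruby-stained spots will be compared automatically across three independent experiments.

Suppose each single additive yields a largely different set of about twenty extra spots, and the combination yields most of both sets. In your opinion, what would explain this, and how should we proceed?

Besides containing an additive, each test buffer has less CHAPS than the control. However, total detergent stays at 4%, and the CHAPS reduction is shared by both single-additive buffers, so it cannot explain their different sets of spots.

Normalization errors might not cancel if the detergents affect your protein assay differently. A heavier load could lift twenty faint spots over the detection threshold, but it would brighten the shared spots too and reveal largely the same extras with either additive. Distinct sets that reappear together argue strongly against this.

The likeliest explanation is complementary solubilization. The zwitterionic, lipid-like lysophosphatidylcholine and the nonionic glucamide favour different proteins, either releasing them from membranes or keeping them soluble during focusing. Neither detergent carries a net charge or should modify proteins, so artificial charge variants are unlikely. In the mixture, 0.5% of each is evidently enough for most of the benefit, while the few missing spots may need the full 1%.

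I would adopt 3% CHAPS with 0.5% of each additive for profiling. Confirm on the existing images that the shared spots retain their intensity and resolution, and identify several extras from each set by mass spectrometry before describing them as additional membrane proteins.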